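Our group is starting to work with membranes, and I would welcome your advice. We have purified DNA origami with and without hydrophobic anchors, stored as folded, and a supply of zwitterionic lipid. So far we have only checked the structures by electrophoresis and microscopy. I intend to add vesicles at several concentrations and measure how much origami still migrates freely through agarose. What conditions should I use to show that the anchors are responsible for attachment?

Above all, leave magnesium out of the origami sample, vesicles, gel and running buffer. It links DNA to lipid headgroups and mimics anchoring. Merely supplementing the incubation with NaCl is unsafe, because sodium spreads out of the wells and magnesium from the tank could renew adsorption.

1. Transfer the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, through five washes on a 100 kDa filter. Sodium now provides the stabilization.
2. Image the structures again, and prepare vesicles in matching buffer.
3. Incubate a constant 2–5 nM origami with 0–500 µM lipid, trying one hour first.
4. Use magnesium-free 0.5× TAE to cast and run a 1.5% gel, applying 65 V for 90 minutes in an ice-water bath.
5. Divide each free-band intensity by the lipid-free value and subtract from one to obtain the fraction bound.

This has not worked uniformly across laboratories, so let your controls decide. Anchor-free origami should be unaffected by the highest lipid dose, and anchored origami should give a distinct band that shifts increasingly with lipid.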